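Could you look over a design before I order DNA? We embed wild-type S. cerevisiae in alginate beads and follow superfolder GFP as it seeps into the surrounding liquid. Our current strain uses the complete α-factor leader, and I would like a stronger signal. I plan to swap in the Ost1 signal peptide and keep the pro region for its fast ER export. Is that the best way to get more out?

Make the swap, but remove the pro region too, along with the Kex2 site and spacer. Mature GFP should begin right after a working Ost1 cleavage site.

Your present signal peptide acts after translation, and the pro region mainly helps it get GFP into the ER. Ost1 feeds the chain in as it is made. Keeping the pro region would buy quicker export, but expect a lower yield because Vps10 diverts more of that product to the vacuole. In Pichia pastoris, your design would be fine.

Not every lab sees the same ranking, so order both versions. Integrate each once, and compare them with a single-copy version of your current construct at the expression level you use in beads. Blot cells and medium, checking abundance and mature size.

Then image with FM 4-64. Don't be put off by ER fluorescence alone. If GFP is vacuolar, remove Vps10 domain 1 and make sure carboxypeptidase Y does not leak out.

Should you switch proteins, even to a red reporter, redo the three-way test of yield and processing.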